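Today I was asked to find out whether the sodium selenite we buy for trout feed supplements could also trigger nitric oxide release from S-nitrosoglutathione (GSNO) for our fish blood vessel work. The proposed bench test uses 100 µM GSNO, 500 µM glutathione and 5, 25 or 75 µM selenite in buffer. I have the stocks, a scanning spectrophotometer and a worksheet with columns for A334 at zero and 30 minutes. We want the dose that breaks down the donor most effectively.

Two readings cannot answer this. With a thiol and roughly 10 µM selenite or more, A334 can drop as GSNO disappears and then climb to a plateau as secondary products accumulate. Correcting with A500 leaves some of their signal, enough to make full breakdown resemble half. I could end up rejecting the fastest dose. What I need most is the bottom of each curve and the spectrum at that moment.

1. I will work at pH 7.4 and 37 °C with 100 µM DTPA, and scan GSNO by itself first.
2. I will add selenite, then glutathione, and scan 250–600 nm at 30-second intervals for about 30 minutes. Cysteine can finish in around five minutes, but glutathione is slower, so I will continue if the signal is still dropping.
3. I will graph A = A334 − A500 beside uncorrected A480, where growth betrays the products.
4. I will calculate (A_start − A_min)/A_start and record the time of the minimum. After any rebound, this is only a lower bound. I will look for a surviving 334 nm band, since a slow mixture may really be incomplete.
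5. I will fit the descent alone to A(t) = c + a·exp(−bt) and compare doses by b, because several may reach completion.
6. I will add doses of 0.5–3 µM, where the extent should be easier to see.
7. I will run one control without selenite, expecting little loss, and one without GSNO to reveal product absorbance. I will not subtract the latter, as GSNO may affect product formation.
8. I will confirm release by the Griess assay, remembering that nitrite recovery may reach only about 70% even when no donor remains.
9. I will check turnover by adding fresh GSNO with 1 mM thiol, since slowing could otherwise reflect thiol depletion.

These expectations come from simple buffers, so the vessel bath will need its own time course.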